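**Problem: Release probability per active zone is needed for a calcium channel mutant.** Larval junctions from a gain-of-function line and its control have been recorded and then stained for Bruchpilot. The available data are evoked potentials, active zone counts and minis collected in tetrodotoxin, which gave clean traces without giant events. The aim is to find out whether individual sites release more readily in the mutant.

Dividing by these minis could understate mutant release probability by roughly 40%. Even in tetrodotoxin or calcium-free saline, spontaneous events can remain oversized, probably because vesicles fuse together in time, although the evidence is indirect.

**Remedy:** In toxin-free preparations, reduce each line's calcium until four in five stimuli fail. Read quantal size from the first evoked amplitude peak above zero, and confirm that less calcium does not shift it. Divide the summation-corrected working response by that size, then by active zone count. Use minis only where they match the peak.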